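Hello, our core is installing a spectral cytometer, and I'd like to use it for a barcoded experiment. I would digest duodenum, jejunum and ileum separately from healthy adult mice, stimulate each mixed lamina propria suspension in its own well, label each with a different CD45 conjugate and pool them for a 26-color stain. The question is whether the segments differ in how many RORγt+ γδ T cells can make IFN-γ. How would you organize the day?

Build the day around a 3-hour IL-23 incubation, which matters more than any detector setting. Mouse small intestinal RORγt+ γδ T cells produce IFN-γ when IL-23 precedes PMA/ionomycin. With PMA/ionomycin or anti-CD3 alone they make next to none, leaving even a spectral instrument little to detect.

In the morning, plate each segment's cells in supplemented RPMI 1640 containing 10% FBS and IL-23 at 40 ng/ml. Priming with IL-12 at 20 ng/ml would show you fewer responders, mostly through a smaller IFN-γ+IL-17A+ population.

At hour 3, add 50 ng/ml PMA, 750 ng/ml ionomycin and monensin as GolgiStop at 1 μl/ml.

At hour 6.5, barcode, wash and pool. Apply the viability dye and surface antibodies, then fix, permeabilize and stain RORγt, IFN-γ and IL-17A.

After unmixing, separate the barcodes and select live single CD45+CD3+TCRγδ+RORγt+ events, excluding CD4, CD8, CD19 and TCRβ. Tabulate IFN-γ single producers and IFN-γ/IL-17A double producers for each segment, and compare their sum as capacity following IL-23 priming.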